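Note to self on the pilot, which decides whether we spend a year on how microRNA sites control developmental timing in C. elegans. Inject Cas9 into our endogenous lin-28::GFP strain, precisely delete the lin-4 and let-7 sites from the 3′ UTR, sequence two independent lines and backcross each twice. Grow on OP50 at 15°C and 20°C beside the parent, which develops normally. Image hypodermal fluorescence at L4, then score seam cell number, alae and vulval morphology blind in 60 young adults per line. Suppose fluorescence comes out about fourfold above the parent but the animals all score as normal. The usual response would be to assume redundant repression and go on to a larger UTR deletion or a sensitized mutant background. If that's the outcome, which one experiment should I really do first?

Fourfold brighter hypodermis would suggest that the deletion relieved repression, so the puzzle would be why development ignored it. A faulty edit or background suppressor is unlikely in two sequenced, backcrossed lines. Blind scoring of three traits in 60 adults per line, with two temperatures, should catch any substantial retarded phenotype. Autofluorescence comes mainly from the gut and should be shared by the parent.

Residual repression remains possible, since four times a nearly extinguished L4 signal may still be little protein, and the relevant fate decisions begin earlier. But that explanation, like both usual follow-ups, treats fluorescence as a measure of active LIN-28. Fluorescence reports folded GFP. A fusion with weakened LIN-28 activity would glow just as brightly, as would GFP persisting after its partner was degraded.

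The normal parent seems to answer this, because a dead fusion would cause precocious development. However, it shows only that the fusion supplies enough activity early, when LIN-28 is abundant. A partly impaired protein could meet that requirement yet fail to delay development when derepressed later. Both edited lines inherit the same tag, so their agreement cannot exclude this risk, and a larger deletion or sensitized background would carry it into the year's work. A western blot could reveal free GFP, but could not show that an intact fusion is fully active.

Removing the tag from the comparison separates the explanations. Extra seam cells or defective alae in untagged mutants would indicate that the fusion had masked the effect, whereas normal animals would justify pursuing redundancy or tolerance of excess LIN-28. Whether the tag is responsible remains uncertain, but confidence in the order of work is high. The first experiment should be to make the identical deletion in untagged wild-type lin-28 and score it in the same way beside the tagged lines.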